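When a scan of a small head is stretched to fit a standard template, a brain region called the striatum comes out oversized. Averaging a fixed number of its brightest points then samples only the core, so dopamine transporter binding reads high and disease can be missed.

A slowly growing yeast cell adds little volume before committing to division, even if it waits the normal time. Judged by volume gained, it appears to divide prematurely. Judged in minutes against cells of equal birth size, it is ordinary.

Each score answers to two quantities but is read as reporting one.

**Worked case.**

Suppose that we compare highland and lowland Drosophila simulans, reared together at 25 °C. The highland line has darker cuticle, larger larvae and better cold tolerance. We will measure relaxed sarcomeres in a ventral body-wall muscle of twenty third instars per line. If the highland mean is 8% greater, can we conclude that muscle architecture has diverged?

These groups also differ in a quantity that may raise the measurement unaided. Larval size stands where head size and growth rate stood. In D. melanogaster, larger third instars can have longer sarcomeres, so a bigger body could be mistaken for specialised muscle. Findings vary among laboratories, however, and the relationship needs testing in D. simulans.

Unlike the scan, this case has no ready correction formula. Plot sarcomere length against fibre length for the same muscle in each line, then compare larval means within a common window, moving melanogaster's 400–500 µm to wherever the lines overlap. Before interpreting a surviving difference, compare body shape and crawling, because melanogaster's squat Tubby larvae have shortened sarcomeres, while reduced contraction can lengthen them.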